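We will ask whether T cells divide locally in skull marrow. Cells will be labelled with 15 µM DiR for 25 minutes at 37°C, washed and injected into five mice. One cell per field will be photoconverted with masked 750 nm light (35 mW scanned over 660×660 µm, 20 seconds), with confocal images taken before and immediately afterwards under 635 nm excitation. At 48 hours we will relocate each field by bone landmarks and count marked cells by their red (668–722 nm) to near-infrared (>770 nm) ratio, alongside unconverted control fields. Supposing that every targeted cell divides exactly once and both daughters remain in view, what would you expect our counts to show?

I start with what tracking by photoconversion usually relies on. It works best on cells that stay put, carry a lasting mark and share that mark between their daughters. T cells are highly motile and recirculate, so staying put would normally be my main worry, but the supposition grants it. DiR sits in membranes that are shared at division, so I am left asking whether the mark lasts and remains readable.

Could the colour revert in the animal? Conversion of this kind of cyanine is a chemical alteration of the chromophore that yields a shorter-wavelength emitter, and I see no plausible route by which a cell would rebuild the original dye. Nor can the cell make fresh DiR, as it would replace a photoconvertible protein. Losing both forms together would dim the cell without changing its ratio. To erase the mark, the converted form would have to disappear so much faster that most of the initial contrast was gone in two days, which seems unlikely for a membrane-retained lipophilic dye.

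Dilution also seems manageable. One division gives each daughter about half of both dye forms, preserving the ratio. A cell would have to start close to background for that to hide it, and labelling at 15 µM should leave a comfortable margin. The images taken immediately after conversion will show how much margin there is, and confirm that only one cell was marked.

I therefore expect two marked cells at 48 hours for each one converted, with essentially none in the control fields. Each daughter should have roughly half the parent's post-conversion fluorescence, or somewhat less, and a red to near-infrared ratio still clearly above that of unconverted cells. Under the stated supposition, that doubling would correctly report local division.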